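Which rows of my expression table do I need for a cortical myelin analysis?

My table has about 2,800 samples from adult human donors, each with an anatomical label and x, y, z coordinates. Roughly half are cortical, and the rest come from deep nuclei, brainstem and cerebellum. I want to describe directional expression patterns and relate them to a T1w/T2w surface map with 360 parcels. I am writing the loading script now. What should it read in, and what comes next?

Load every row. It seems as though cerebellum and brainstem would swamp the subtle cortical signal, but partial least squares against coordinates looks specifically for expression that covaries with location. Contrasts between structures help it find long axes that are only faintly visible inside cortex, and the resulting gradients can match cortical myelin better.

Correct for donor without normalizing structures separately. Put centered expression in X and standardized (|x|, y, z) in Y, and cross-validate coordinate prediction to pick the dimensionality. Three components is typical. Refit on the full table and compute T = XR, with R being the model's rotation matrix.

Your cortex filter goes here, on the rows of T. Interpolate those scores to the surface with distance weights, average them into your 360 parcels, and enter them together in a regression for T1w/T2w. Include spin tests and a position-only baseline.

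Some of the gain could simply come from having more rows, so compare against a cortex-only fit, including at matched sample counts. Also, don't assume this carries over to PCA, where the advantage is unestablished.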